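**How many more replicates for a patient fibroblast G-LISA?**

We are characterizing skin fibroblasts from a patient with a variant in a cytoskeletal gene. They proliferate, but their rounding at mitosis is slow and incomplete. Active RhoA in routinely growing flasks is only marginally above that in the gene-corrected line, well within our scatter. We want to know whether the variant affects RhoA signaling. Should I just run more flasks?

**Best answer:** A lysate averages over the whole cell cycle, so a large change confined to one short phase looks tiny. Extra flasks will repeat that dilution.

Enrich both lines for G2 with RO-3306, trying about 9 µM for 16–20 hours, and run asynchronous and double thymidine G1/S samples beside them. Check viability and DNA content, then lyse on ice immediately when arrest ends, before the lines drift apart. Compare patient with corrected cells per condition across at least three independent repeats. Your variant could act outside G2, so a negative result there would not exclude RhoA.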